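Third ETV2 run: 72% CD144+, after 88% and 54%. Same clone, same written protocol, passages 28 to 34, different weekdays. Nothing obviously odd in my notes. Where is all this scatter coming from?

My best bet is the state of the iPSCs when dox goes on, especially their confluence, which can vary a lot under one written protocol. Three runs can't establish the cause, but I'd check these in order.

1. Starting density and growth state. Different weekdays often mean different intervals since splitting, or a missed weekend feed. Always start from cultures at 70 to 80% confluence, three or four days after passage, and seed counted single cells with 10 µM Y-27632. For induction by ETV2 alone, seed about 2 million per six-well well, so they're nearly confluent at dox 24 hours later. If you induce mesoderm with CHIR first, use the density from your 88% run and fix the timing.

2. Medium and dox. For ETV2 alone, rinse off the stem cell medium and induce for three days in plain DMEM/F12, expecting fewer cells out than in. Insulin lowers purity, so avoid Advanced DMEM/F12, ITS and standard B-27. This may not hold with CHIR or growth factors, so compare it with your current medium. Different weekdays can also mean older medium or longer gaps between feeds. Add dox fresh every 24 hours from frozen, light-protected, single-use aliquots, and keep to one lot of matrix and any VEGF.

3. Harvest and staining. CD144 is protease sensitive, so variable digestion can mimic variable differentiation. Use a short, timed Accutase treatment, a viability dye and a CD31 co-stain. Many CD31-positive, CD144-negative cells would point here, or to incomplete maturation.

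4. Transgene silencing. This is less likely if passage number rose with each run, since you rebounded from 54 to 72%. If present, it calls for an earlier vial or reselection, provided the construct has a marker.

To separate these in one run, seed from a single suspension at 1, 2 and 3 million per well (half, usual and double density for a CHIR protocol), in both media with fresh dox, in duplicate. Stain a spare well at each density for ETV2 after 24 hours of dox, and at harvest digest one extra well for twice as long. Patchy ETV2 at every density suggests silencing, while uniform ETV2 with density-dependent purity implicates seeding. Photograph the wells at dox addition, since that captures what notes miss.

If the scatter persists, start every run from one frozen bank, two passages after thawing. Meanwhile, CD144 bead enrichment should make even a 54% batch usable.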